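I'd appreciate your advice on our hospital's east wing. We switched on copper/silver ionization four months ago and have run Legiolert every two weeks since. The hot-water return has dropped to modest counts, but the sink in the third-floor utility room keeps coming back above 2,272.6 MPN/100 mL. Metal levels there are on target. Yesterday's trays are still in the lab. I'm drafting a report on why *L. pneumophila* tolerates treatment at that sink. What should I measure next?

Save yesterday's trays and find out what is in them before writing about tolerance. A different bacterium settled in that sink could saturate every sample, even if the return's positives are authentic. Keep patient precautions in place meanwhile.

Today, working at BSL-2, pick ten positive wells at random from each tray, including both sizes, or take all if fewer. Run *L. pneumophila*-specific PCR. Ten successes give 95% confidence that at least 74% are real, from 0.05^(1/10).

Where every pick confirms, report the MPN and how many you tested. Elsewhere, test the other positives and recompute from confirmed wells, or withhold a number. Prorating fails because MPN is nonlinear and your sink's reading is only a floor.

Next, streak PCR-negative wells on BCYE agar, retest the colonies, and identify repeat intruders by 16S sequencing. Resample a liter per location, concentrating the extra for plates and qPCR. Negative plates and patchy qPCR beside full trays would suggest interference.

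Label the earlier readings presumptive, and base your verdict on confirmed ones. False positives would not themselves prove that ionization works.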